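Reading hastily, I would take equal crystal violet readings to mean equally stained bacterial films. But the reading covers only dye that ethanol releases, and treated films can hold more back. A real increase stays on the glass until acetic acid extracts it.

My other reading concerns BAFF, an immune protein whose particles, mixed with excess soluble receptor, precipitate on ice for unknown reasons. Spin cold and keep the liquid, and nearly all the complex is thrown away, although warming would redissolve it. In both cases, the convenient liquid is mistaken for everything there was.

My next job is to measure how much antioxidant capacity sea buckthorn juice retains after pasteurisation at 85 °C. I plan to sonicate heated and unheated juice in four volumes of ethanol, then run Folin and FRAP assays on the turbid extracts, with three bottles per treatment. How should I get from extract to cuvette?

My equivalent of the stained glass or cold pellet would be the fine pulp, which probably keeps reactive compounds despite sonication. Removing it first lowers Folin values by around a fifth to a third. If heating changes what the pulp holds, I could mistake redistribution for destruction.

Neither acid nor warming follows for juice. What helps here is to react first and clarify last, and substituting a hard spin for the initial filter saves nothing. I'll resuspend each extract, complete the reaction on a cloudy aliquot, pass it through 0.22 μm Nylon 66 and read promptly, giving standards and blanks the same timing and filtration.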